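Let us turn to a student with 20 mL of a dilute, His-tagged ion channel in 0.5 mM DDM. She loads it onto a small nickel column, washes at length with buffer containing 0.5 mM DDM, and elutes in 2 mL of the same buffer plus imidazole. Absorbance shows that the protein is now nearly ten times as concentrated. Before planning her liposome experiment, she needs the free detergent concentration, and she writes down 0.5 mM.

She is right. Had she used a spin concentrator, she would need a retention factor for that device and starting concentration, because micelle mass and cutoff do not predict how much detergent stays behind. But her sample never met an ultrafiltration membrane. The resin held the protein by its tag while thorough washing equilibrated it with fresh buffer, so that buffer sets the free DDM concentration. She multiplies 0.5 mM by 2 mL to get 1 µmol, adds the protein-bound detergent as usual when she needs a total, and proceeds.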